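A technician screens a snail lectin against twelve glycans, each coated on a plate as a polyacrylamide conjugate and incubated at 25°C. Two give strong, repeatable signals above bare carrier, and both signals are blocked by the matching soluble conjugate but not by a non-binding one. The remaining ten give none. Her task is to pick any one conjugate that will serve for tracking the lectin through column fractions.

She needs only one working ligand, and that settles the design. A signal requires both a recognized glycan and a usable presentation. A blank can therefore mean that either is missing, which is why claims of non-binding require polyacrylamide and albumin versions, a 4°C run and natural material.

A specific signal, by contrast, means that both requirements are already met. Overlooked ligands cannot undo it, so one carrier suffices. She should choose the hit with the better signal over background and assay her fractions at 25°C, making no claim about the other ten.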